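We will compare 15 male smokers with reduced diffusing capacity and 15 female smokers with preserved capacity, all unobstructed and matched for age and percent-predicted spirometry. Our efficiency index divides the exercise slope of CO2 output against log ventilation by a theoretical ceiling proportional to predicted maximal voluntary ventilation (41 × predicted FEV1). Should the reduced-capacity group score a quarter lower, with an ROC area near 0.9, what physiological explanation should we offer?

The tempting explanation is that reduced diffusing capacity marks early emphysema or vascular loss, which wastes ventilation and flattens the CO2 slope. However, every impaired participant is male and every comparator female, and sex enters the denominator directly.

Matching percent-predicted spirometry does not match predicted litres. As rough values, a predicted FEV1 of 3.6 L in men and 2.7 L in women gives ceilings proportional to 148 and 111 L/min. Identical exercise slopes would then leave the men exactly a quarter lower, which could also produce a high ROC area. Men usually have steeper raw slopes because of their greater size and muscle mass, so much of this could cancel, and equal slopes might themselves suggest impairment. But the degree of cancellation is unknown, and the denominator difference is as large as the whole proposed effect.

No diffusion-related explanation should therefore be offered from this result. The index may be separating the groups by sex and size, and statistical adjustment cannot disentangle sex from diffusing capacity when they coincide completely. Raw slopes and denominators should be reported separately, alongside VE/VCO2 and end-tidal CO2. Attributing the difference to wasted ventilation requires reduced and preserved capacity to be compared within each sex.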